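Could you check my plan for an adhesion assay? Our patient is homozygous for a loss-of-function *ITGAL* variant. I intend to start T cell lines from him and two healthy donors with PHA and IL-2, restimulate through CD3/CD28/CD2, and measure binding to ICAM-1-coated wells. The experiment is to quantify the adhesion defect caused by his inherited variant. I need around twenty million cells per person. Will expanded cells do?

Yes, they suit this experiment. Expansion misleads when you are searching for rare revertant memory T cells, because lines lack detectable surface LFA-1 even in patients who have such cells. You are measuring the inherited defect, so the deficient cells are the ones you want, and they proliferate normally with CD3/CD28.

Grow all three lines side by side and assay them at the same interval after restimulation. On the day, check viability and surface CD11a on an aliquot. Label the remaining cells fluorescently and add equal numbers to replicate ICAM-1-coated and blocked, uncoated wells, with and without an activator such as PMA. Read fluorescence before and after gentle, uniform washing. Divide the second reading by the first to obtain the adherent fraction, and subtract the value for uncoated wells.

Include healthy cells treated with an LFA-1-blocking antibody to show how much binding depends on that integrin. Go ahead with your usual expansion and compare his line with the two controls.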